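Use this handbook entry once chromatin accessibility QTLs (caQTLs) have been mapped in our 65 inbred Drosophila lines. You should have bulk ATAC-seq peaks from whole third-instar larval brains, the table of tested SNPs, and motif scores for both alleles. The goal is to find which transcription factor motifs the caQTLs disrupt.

Whole brains combine neuroblasts, neurons and glia, so pooling all peaks dilutes factors specific to any one.

1. Define each cell type's open regions from third-instar brain single-cell ATAC. Any strain works, because you only need coordinates.
2. Select the caQTLs within each set, to exclude unrelated variants.
3. Take non-associated controls from that very set, or its normal motif content will mimic enrichment.
4. Compare motif-altering proportions by Fisher's exact test, correcting across motifs and sets to limit false positives.
5. Also test everything pooled, to catch brain-wide factors.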